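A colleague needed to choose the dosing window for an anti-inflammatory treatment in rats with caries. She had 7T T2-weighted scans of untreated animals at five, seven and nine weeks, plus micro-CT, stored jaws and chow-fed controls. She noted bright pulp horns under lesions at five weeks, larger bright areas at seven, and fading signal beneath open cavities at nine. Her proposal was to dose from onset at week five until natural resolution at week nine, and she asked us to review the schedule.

The brightness that defines her onset is confined to the horns, where nearly every sound molar of a young rat is also bright. Her controls will probably show the same thing. Moderate caries can cause sparse inflammation without changing that appearance, so these scans cannot date its beginning. Her stopping point is also unsafe, because darkening beneath an exposure suggests the most severe inflammation.

She should rebuild the schedule as follows.

1. Use micro-CT to classify each lesion as reaching middle-third dentin, inner-third dentin or the pulp. Handle the five-week scans separately, since the root apices may still be open.

2. Outline the usual bright area in control molars at each age, reserving some teeth for a later check.

3. Reread the carious teeth through neighboring slices. Record horn-only brightness as indistinguishable from normal, wider coronal brightness as probable spreading inflammation, and a dark zone at an exposure as probable severe inflammation.

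4. Divide the maximum pulp signal directly beneath each lesion by the maximum deep masseter signal in that slice. Maxima resist stray dentin, and a tight region keeps nearby bright pulp from masking a dark zone. Confirm on T2 maps that the muscle is stable with age and between animals. Expect a fall at exposure, with no detectable rise beforehand to mark onset.

5. If scheduling requires a cutoff, try the fraction of coronal pulp above a muscle-normalized threshold, taking the threshold and normal range from controls. This measure still needs validation.

6. Confirm that the reserved sound teeth score negative, then stain matched sections for CD43 and CD68, adding MMP9 for the dark zones. The imaging patterns rest on limited evidence, so this check matters.

Week seven may prove to be the first visible spread, and week nine probably represents worsening disease. If dosing must begin with the earliest pulpitis, histology has to set the date.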